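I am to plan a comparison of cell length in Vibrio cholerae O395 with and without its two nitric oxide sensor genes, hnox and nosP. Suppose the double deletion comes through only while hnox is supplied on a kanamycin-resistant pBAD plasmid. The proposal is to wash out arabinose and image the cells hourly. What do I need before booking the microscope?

I need a plasmid-free strain. Washout would leave residual protein, and this mutant grows almost like wild type once cured. I'll passage it in LB without kanamycin or arabinose, then replica plate for kanamycin-sensitive clones.

I'll sequence the genome before and after, because the known mutant carries an unintended nadC deletion. If mine has an extra mutation, I'll restore that gene, confirm expression and measure growth, and also check cell length with that gene alone deleted. Then I'll image the verified null, wild type and both single mutants without antibiotic or inducer.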